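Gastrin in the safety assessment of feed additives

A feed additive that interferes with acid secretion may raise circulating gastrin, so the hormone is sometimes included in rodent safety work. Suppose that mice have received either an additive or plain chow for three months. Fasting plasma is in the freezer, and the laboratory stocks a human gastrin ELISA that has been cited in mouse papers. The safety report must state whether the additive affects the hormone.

Include plasma from several mice known to have high gastrin, with matched normal controls, before reporting no effect. A human kit can miss established mouse hypergastrinaemia despite published use. Run spike and dilution checks too, but remember that human spikes cannot test recognition of mouse gastrin, and cross-reacting substances can dilute linearly. If the controls fail to separate by roughly the expected amount, the run is uninformative, and you should use a radioimmunoassay validated for mouse plasma. Evidence of this failure is limited to one kit, so let the controls decide about yours.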